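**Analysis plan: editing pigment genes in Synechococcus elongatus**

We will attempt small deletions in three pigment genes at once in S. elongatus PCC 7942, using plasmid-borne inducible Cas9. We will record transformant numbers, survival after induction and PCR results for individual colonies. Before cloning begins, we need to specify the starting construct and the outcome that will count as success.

We will start with untagged Cas9 behind Ptrc, its full leader and theophylline riboswitch B. In Synechocystis PCC 6803, this is a versatile though partial solution, whereas Cas9 tagged for degradation to limit leak manages easy edits but rarely any of three simultaneous ones, likely through insufficient induced enzyme. Performance in other hosts is not established, so we will assess ours by genotype. Transformant counts and killing will be descriptive only, since neither demonstrates editing. Our primary outcome will be the fraction of screened colonies lacking all three wild-type alleles by PCR.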